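A cell can make a protein in quantity without delivering it to its site of action.

Macrophages rich in the channel CALHM6 release no detectable ATP through it when calcium is removed, although that treatment opens its relative CALHM1. CALHM6 probably waits inside the cell until immune activation brings it to the surface.

In darkened leaf cells, a protein destined for the chloroplast's internal membranes can stall in the organelle's fluid, probably for want of a light-generated proton gradient. In both cases, an unfinished journey is easily mistaken for a property of the protein.

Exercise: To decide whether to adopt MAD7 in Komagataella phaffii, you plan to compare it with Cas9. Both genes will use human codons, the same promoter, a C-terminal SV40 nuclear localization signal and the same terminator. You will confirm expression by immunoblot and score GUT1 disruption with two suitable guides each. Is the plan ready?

Solution: The plan verifies production, but function requires crossing into another compartment. Identical addresses need not give equal delivery, because the cargo matters too. The nucleus corresponds to the macrophage's surface or the chloroplast's membranes, and SV40 may deliver too little MAD7 there, though a toxic excess could also explain this pairing's poor editing. The comparison would understate what MAD7 can do.

Revise it first. The earlier cases are remedied by changing the cells' conditions, whereas this one needs a new construct. One C-terminal signal from the yeast's Set7 protein can raise MAD7 disruption from a few percent to roughly 60%, although the evidence is narrow. Test Set7 and SV40 with each of several coding sequences, without assuming that host codons help, since they can suppress both editing and colony yield. Score 40–70 transformants per construct on glycerol, then compare the best with Cas9.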